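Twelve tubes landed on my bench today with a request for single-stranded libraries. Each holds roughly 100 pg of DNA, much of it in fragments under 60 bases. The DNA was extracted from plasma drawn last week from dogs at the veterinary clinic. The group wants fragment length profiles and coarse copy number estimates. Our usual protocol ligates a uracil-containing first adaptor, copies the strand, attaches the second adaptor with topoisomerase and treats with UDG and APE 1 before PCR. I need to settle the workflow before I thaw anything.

With so little DNA, I expect adaptor dimers to be my main problem. Size selection would take the shortest inserts out along with them and distort the length profiles, so I need to suppress them another way.

Could the digestion cost me anything? UDG removes uracil from the sample as readily as from the adaptor. That matters for ancient DNA, where deaminated cytosines are the evidence of age. In a topoisomerase preparation, the copy is not completed until after digestion, and the 3′ C-to-T signal can vanish while yield and mapping look normal. For such material I would replace the adaptor's uracil with a dSpacer, a stable abasic analogue, and leave out the enzymes.

These samples, though, are cell-free DNA from last week's plasma. They contain negligible uracil, so there is no deamination signal to lose. A dSpacer would only give me weaker dimer suppression at an input where I need it to be strong. I will use the usual protocol.

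1. I will check that the uracil adaptor is 5′-phosphorylated and HPLC-purified, since unphosphorylated contaminants probably feed dimer formation.
2. I will ligate it to the denatured samples and carry a water blank alongside them.
3. I will copy the strands with Taq, attach the second adaptor with topoisomerase and purify.
4. I will add 1 µL of UDG and 1 µL of APE 1 to each 50 µL PCR mix and incubate at 37°C for 15 minutes to destroy the dimers.
5. I will hold the reactions at 72°C for five minutes to fill the nick, and only then denature and amplify.
6. I will inspect the library traces and the blank for a dimer peak before pooling.

If those are clean, the libraries can go for sequencing and the length and copy number analyses can proceed as requested.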